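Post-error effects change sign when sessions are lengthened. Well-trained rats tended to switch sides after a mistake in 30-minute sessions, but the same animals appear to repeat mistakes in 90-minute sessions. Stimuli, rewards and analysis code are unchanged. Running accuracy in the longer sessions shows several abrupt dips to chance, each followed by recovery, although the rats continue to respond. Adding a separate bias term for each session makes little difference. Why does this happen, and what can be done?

The likeliest explanation is that longer sessions include bouts of disengagement, during which the rats keep responding but favour one side and ignore the stimulus. Errors cluster in these bouts, and each tends to be followed by the same choice, so a pooled analysis reports repetition even if the engaged rat still switches after mistakes. A session bias term cannot absorb this because the bias comes and goes within the session.

Start by plotting signed choice bias alongside accuracy in a window of about 20 trials, since chance accuracy can mean either guessing or always choosing one side. Look for positive error weights that barely decay over about seven lags, and repetition that grows over consecutive errors. Then analyse the first 30 minutes of the long sessions, remembering that these may contain bouts too, and compare trials inside and outside the dips. If switching returns outside the dips, the reversal probably comes from mixing states. Adding future errors as predictors is a useful check, because they cannot cause the current choice but will pick up a slow bias.

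For the main analysis, fit a GLM-HMM with stimulus and bias as inputs to both session lengths. Compare one to four states on held-out sessions, using multiple initialisations. Refit the history regression separately for engaged and disengaged trials (state probability above 0.8, say), keeping the original lags, and report both alongside the pooled weights. Simulate from the fitted states and weights to see whether they reproduce the pooled reversal. This is safer than simply excluding low-accuracy stretches, which selects on the outcome being studied. It can still create apparent switching, so run the whole procedure on simulated rats with state changes but no history effects. If the bias turns out to wander gradually, a drifting-weight model such as PsyTrack is more suitable.

If repetition persists in the engaged state and grows with time, satiety or fatigue may really be changing the strategy, which an interaction between previous error and cumulative reward would help reveal. If it is present in engaged trials from the first minutes, the rats may have adapted to the new schedule, so interleave short and long sessions.

To reduce the bouts themselves, try smaller rewards or a break midway. Ending sessions sooner helps if the dips come late, but earlier bouts will still need separating out.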